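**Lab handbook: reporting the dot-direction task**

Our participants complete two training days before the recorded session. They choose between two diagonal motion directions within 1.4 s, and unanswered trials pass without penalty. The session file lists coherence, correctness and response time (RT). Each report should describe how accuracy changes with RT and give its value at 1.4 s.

Trained participants often require less evidence as time expires, even without penalties. Expect accuracy at every coherence to descend gradually to around 50%, although simple truncation predicts a higher plateau.

1. Count omissions per person and coherence. They should be rare, whereas drift variability alone would need many to approach chance.
2. Fit logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0) to single trials. Keep b1 ≥ 0 to absorb premature guesses, and grid-search a for least squared error.
3. Report the group confidence interval at 1.4 s, because the slowest bin reads too high.
4. Compare fixed bounds against a shared rising urgency signal with free offset and shape, allowing drift variability in both. Inspect predicted omissions and late accuracy, which BIC barely reflects.
5. Confirm that the RT tail is smooth and that step 2 stays above chance on fixed-bound simulations, since the endpoint is partly extrapolated.

Other labs report mixed findings, so verify the pattern each time. Don't presume it with unfamiliar, subsecond, very generous or frequently missed deadlines.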